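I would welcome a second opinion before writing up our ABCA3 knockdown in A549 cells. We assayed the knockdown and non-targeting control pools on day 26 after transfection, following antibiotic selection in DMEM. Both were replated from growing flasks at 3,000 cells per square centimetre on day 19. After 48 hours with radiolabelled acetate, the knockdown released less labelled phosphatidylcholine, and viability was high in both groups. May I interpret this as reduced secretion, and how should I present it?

Yes, the straightforward interpretation holds. I would worry about day 26 if the cells had occupied the same dishes throughout, because long-unpassaged A549 cultures secrete poorly and lose viability even as they appear more differentiated. Yours were plated sparsely from growing stocks on day 19. They were therefore week-old cultures when assayed, around the time secretion per unit protein is usually strongest. You have no need to repeat the experiment earlier.

Work out each dish's secretion as phosphatidylcholine counts per millilitre × medium volume ÷ cell protein. Average the replicate dishes within each independent experiment, then report the knockdown-to-control ratio across experiments with its confidence interval.

Show cellular phosphatidylcholine labelling next to it. Preserved cellular labelling with less in the medium points towards an export defect, whereas a fall in both could reflect lower synthesis. Include your viability data and confirmation of ABCA3 depletion, and support specificity with a second construct or a rescue, as for any knockdown. In the methods, give both the time since transfection and the time since plating.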